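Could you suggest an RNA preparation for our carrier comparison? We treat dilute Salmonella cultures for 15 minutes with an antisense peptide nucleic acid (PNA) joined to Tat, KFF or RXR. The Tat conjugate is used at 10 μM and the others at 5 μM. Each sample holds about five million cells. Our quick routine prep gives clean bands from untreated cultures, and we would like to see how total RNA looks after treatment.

Use lysozyme lysis, and validate it on cells exposed to each intact conjugate. After Tat-PNA treatment, quick extraction in hot formamide can markedly shift the apparent sizes of 23S and 16S rRNA, even with column cleanup. Lysozyme with the same columns gives normal bands. Untreated cells, free Tat and your KFF and RXR conjugates can all miss this problem.

For each carrier, prepare untreated, targeting conjugate, scrambled conjugate and free peptide cultures. Stop treatment with RNAprotect Bacteria, wait 10 minutes, and pellet at about 21,000 × g for 20 minutes at 4°C. Resuspend in TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature, vortexing briefly three times. Add 3.5 volumes of RLT buffer, then 1.5 times the mixture's volume of absolute ethanol, and purify on miRNeasy columns.

The evidence covers only one strain, so check yours. Run equal amounts (60–100 ng) on 6% polyacrylamide with 7 M urea and stain with SYBR Gold. Treated and untreated rRNA bands should align.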